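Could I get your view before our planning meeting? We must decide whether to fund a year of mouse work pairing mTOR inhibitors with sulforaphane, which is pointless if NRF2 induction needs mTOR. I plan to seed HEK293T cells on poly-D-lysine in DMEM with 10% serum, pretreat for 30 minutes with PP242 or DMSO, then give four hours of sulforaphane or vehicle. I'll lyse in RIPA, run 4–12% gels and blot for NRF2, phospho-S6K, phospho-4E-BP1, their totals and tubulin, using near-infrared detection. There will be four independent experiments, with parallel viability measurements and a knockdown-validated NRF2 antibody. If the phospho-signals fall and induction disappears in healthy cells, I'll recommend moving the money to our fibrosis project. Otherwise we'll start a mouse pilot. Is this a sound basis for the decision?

The useful place to begin is NRF2 turnover. Its resting half-life is roughly twenty minutes, and sulforaphane works by slowing its destruction, so the protein we see at four hours is mostly newly made. PP242 should inhibit mTOR within the thirty-minute pretreatment, and four hours allows ample accumulation. The timing therefore looks sound.

Could reduced translation alone erase the response? If synthesis falls by half, as a rough illustration, a tenfold rise becomes fivefold relative to untreated cells. We would expect a smaller band, but still an induction. Even a stronger block would matter to the combination, provided mTOR inhibition caused it. Viability measurements address toxicity, while the validated antibody and near-infrared detection make a misidentified or saturated band unlikely.

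Next we compare the dose with the drug's selectivity. PP242 inhibits purified mTOR at roughly ten nanomolar, but is commonly applied to cells at around a micromolar or more. Cellular ATP narrows that apparent excess, yet other kinases, including PKC family members, can be inhibited in this range, and PKC can influence NRF2. Once phospho-S6K and phospho-4E-BP1 have bottomed out, they cannot tell us what else the drug is hitting. Healthy cells with both signals suppressed and no induction would look identical whether mTOR or another target was responsible.

The two outcomes also carry different costs. Preserved induction leads only to a pilot, which will test whether HEK293T cells predict mouse tissue. Lost induction cancels a year of work on the evidence of one compound, with no later chance to catch the error.

I would run the experiment with one addition: a structurally unrelated, more selective mTOR inhibitor such as AZD8055, at the lowest dose that suppresses both phospho-signals. We move the money only if both compounds abolish induction, and otherwise start the pilot. I am confident that PP242 alone risks a wrongly attributed result, although I wouldn't call that the most likely outcome.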